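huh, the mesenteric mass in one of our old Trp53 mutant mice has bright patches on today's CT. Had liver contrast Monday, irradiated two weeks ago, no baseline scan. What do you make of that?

My best bet is calcification in necrotic tumour, which could predate the irradiation or have followed it. Retained contrast is a close second, especially if Monday's agent was a long-lived nanoparticle such as ExiTron, which can leak into tumours and sit in macrophages. Fenestra LC can also linger patchily for days in KPC pancreatic tumours, though your mass may behave differently. Trapped bowel containing mineral from chow is also possible, and Trp53 mutants do get osteosarcomas, so check the skeleton for a primary.

Look at the patches in a bone window first. Anything approaching bone density favours mineral, while a soft blush no brighter than liver or spleen favours contrast, though tiny calcifications can read deceptively low. Follow them in three planes to see whether they lie in a gut loop. Bowel contents should move on a rescan tomorrow, but persistence won't separate mineral from long-lived contrast.

Histology will settle it when the mouse comes down. Ask for H&E to show necrosis or osteoid, plus von Kossa for mineral, and specify no decalcification or you'll lose the evidence. If there's no mineral, F4/80 staining that matches the patches would support contrast uptake.

I wouldn't count this as a radiation response without a baseline, so give the next mouse a plain scan before treatment and contrast. The patches themselves need no action, but watch for weight loss, distension or reduced droppings, since mesenteric masses can obstruct.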